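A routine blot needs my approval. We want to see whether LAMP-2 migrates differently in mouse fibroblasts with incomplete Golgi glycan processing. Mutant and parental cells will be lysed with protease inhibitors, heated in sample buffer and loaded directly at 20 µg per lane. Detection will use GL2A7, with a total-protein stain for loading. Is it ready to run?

One antibody has to recognise differently decorated versions of a protein. If a version lacks the feature it grips, that version will seem scarce or absent. GL2A7 can behave this way after PNGase F removes whole N-glycans, leaving a blank where the core should run. Accounts conflict, so that experiment calls for a local check and an antibody proven on the stripped protein.

These lysates, however, go straight onto the gel. Their glycans are immature but still attached, and GL2A7 works on undigested lysates, including those with incomplete processing. I'll approve the plan as written, run the lines side by side, and compare the mutant with the broad parental band expected around 100–110 kDa.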